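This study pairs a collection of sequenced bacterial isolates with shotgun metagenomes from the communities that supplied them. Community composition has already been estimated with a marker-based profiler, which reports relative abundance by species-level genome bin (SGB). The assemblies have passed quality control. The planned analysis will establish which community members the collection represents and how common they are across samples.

Linkage will rest on the name the profiler gives each organism. The nearest SGB by average nucleotide identity (ANI) can differ from that name throughout a bin, despite a shared database release, so ANI alone could make a common organism look absent.

**Initial grouping.** Isolates will take their best FastANI match among that release's centroids, subject to working cutoffs of over 94% ANI and over 30% aligned fraction.

**Verification.** Every bin, including strongly matched ones, will contribute three to five random genomes, an untested allowance. All unassigned genomes will be added. If the collection numbers only a few hundred, all will be tested. Each will be converted separately into simulated reads at tenfold coverage and the study's read length, then profiled exactly as the metagenomes were.

**Decisions.** Bins consistently given another label will adopt it. Inconsistent bins will be profiled in full and resolved genome by genome. Unassigned genomes will take their profiler label or, lacking one, be excluded.

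**Reporting.** We will list both labels, the final identifier with any suffix, and our mismatch rate.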